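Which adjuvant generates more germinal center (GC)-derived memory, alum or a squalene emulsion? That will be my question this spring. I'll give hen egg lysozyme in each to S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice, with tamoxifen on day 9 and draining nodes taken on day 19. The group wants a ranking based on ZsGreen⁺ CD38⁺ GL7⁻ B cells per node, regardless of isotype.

I should check the makeup of labeled memory in each arm before ranking anything. The driver tags activated B cells as well, and with alum up to roughly half of tagged memory shows little recent division and might not be GC output. If that share differs with the emulsion, raw counts could misorder the adjuvants. Reports from different labs are mixed, so I need my own answer.

Each arm gets adjuvant-only and no-tamoxifen controls, plus IgM, IgD, CD80 and PD-L2 staining. I can probably trust raw counts if switched or CD80⁺ PD-L2⁺ cells dominate and tagged CD38⁺ GL7⁺ IgD⁺ cells are uncommon. If not, I'll sequence tagged IgD⁺ memory, reading extensive mutation across the cells as support for GC origin and many near-germline antibodies as a likely mixture.

If either arm looks mixed, both get mice that also carry Vav-tTA and tetO-H2B-mCherry, with six days of doxycycline from day 6 to reveal division. Counting only switched cells would drop memory we care about. I'll set the low-mCherry gate on GC cells and rank the adjuvants by mCherry-low tagged memory per node.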